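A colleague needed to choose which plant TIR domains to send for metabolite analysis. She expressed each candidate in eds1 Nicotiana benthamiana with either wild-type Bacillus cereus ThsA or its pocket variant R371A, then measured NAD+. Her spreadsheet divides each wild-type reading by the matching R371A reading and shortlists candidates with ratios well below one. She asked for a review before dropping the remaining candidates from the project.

NAD+ in a leaf expressing a ThsA pocket mutant is not necessarily a resting value. The SLOG domain appears to suppress the NADase in addition to binding signal, and R371A can deplete NAD+ and kill tissue unaided. With that low denominator, a real producer could give a ratio near or above one and be discarded. The shortlist should wait for the following work.

1. Establish the baselines in eds1 leaves. Express R371A, wild-type ThsA, catalytically dead N112A, empty vector and constitutively active SARM1 separately.
2. Pair the ThsA versions with a known active producer and with its catalytic-glutamate mutant. ThsB with part of its BB-loop replaced by glycines is suitable, whereas wild-type ThsB is silent without phage.
3. Begin at an Agrobacterium OD600 of 0.4 per construct, making the total 0.8 with empty vector. Test every producer alone and dilute it until it neither lowers NAD+ nor kills, even if that means going below 0.01.
4. Sample NAD+ at about 40 hours, track ion leakage from day three, and score death on days five to six. A green patch may still have lost some NAD+.
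5. Compare at similar protein levels. R371A is autoactive if it depletes more than wild type without a producer. It is simply signal-blind only if basal activity is not raised and the active producer adds nothing. Lower its expression before judging this if NAD+ is near the detection limit.
6. Check that combining R371A with N112A abolishes both depletion and death.

She should then rescore each candidate as NAD+ with wild-type ThsA plus that candidate, divided by NAD+ with wild-type ThsA plus the candidate's dead version. Ratios reproducibly below one justify metabolite analysis. Replacing the denominator matters most, and another pocket mutant would be no safe replacement. Why these mutants gain activity remains unsettled, since heightened sensitivity to plant metabolites is also possible.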